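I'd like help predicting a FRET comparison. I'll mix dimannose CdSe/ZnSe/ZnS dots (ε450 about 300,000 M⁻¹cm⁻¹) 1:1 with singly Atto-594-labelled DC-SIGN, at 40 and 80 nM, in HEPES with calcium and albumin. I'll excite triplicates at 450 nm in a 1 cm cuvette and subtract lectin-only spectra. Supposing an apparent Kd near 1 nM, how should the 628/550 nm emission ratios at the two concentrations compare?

Starting with the excitation light, the dots could shade the sample, but their absorbance at 450 nm is only 0.012 at 40 nM and 0.024 at 80 nM. That costs roughly 1.4% and 2.7% at the cuvette centre, and it dims both emission bands together, so it cancels in the ratio. Reabsorption of the outgoing light by dots or dye should shift the ratio by around a percent or less. You'd need absorbances several times higher to care.

Next, the energy reaches the dye only if the lectin is bound. Albumin should limit losses to the walls, and calcium supports binding. A simple 1:1 model with a 1 nM Kd gives about 85% bound at 40 nM and 89% at 80 nM. Free lectin is too distant for FRET, and your subtraction removes its directly excited emission. Some dots will carry several lectins and others none, but that distribution barely changes at a fixed mixing ratio.

Expect nearly equal 628/550 ratios, with the 80 nM value slightly higher, by roughly 5–10%, as the extra binding adds acceptor signal and quenches the donor a little more. Both intensities should roughly double, while the ratio sits near its plateau.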